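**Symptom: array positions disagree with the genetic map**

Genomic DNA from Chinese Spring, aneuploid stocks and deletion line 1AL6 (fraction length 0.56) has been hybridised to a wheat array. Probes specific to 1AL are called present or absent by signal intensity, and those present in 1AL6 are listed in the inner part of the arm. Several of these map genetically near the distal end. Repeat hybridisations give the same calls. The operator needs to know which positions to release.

**Likely cause:** 1AL6 retains some sequences from the distal 0.61–1.00 bin. Its breakpoint describes a chromosome seen under the microscope, whereas an array, like PCR, responds to a target anywhere in the extracted DNA. The signal can be real and the inferred position wrong. Repeats and aneuploid controls cannot expose this.

**Remedy**

1. Confirm arm specificity from the nullisomic and ditelosomic data, and set aside probes with substantial signal from 1B or 1D.
2. Hybridise DNA from 1AL1 (0.17) and 1AL3 (0.61) under the same conditions. Include several known distal probes at well-separated positions, since one control can miss the retained material.
3. Order the calls as 1AL3, 1AL6, 1AL1, from the longest remaining arm to the shortest. Once a probe is absent, it should stay absent through the rest of the series. Look especially for absence in 1AL3 with presence in 1AL6.
4. If a line reproducibly breaks that order for several probes, stop using its breakpoint as a boundary and consult its records for other aberrations. 1AL6 also carries a 2BS deletion. Translocation of distal 1AL material has been proposed but is unconfirmed.
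5. Reassign probes using the consistent lines. Signal in both 1AL1 and 1AL3 means centromere–0.17, signal in 1AL3 alone means 0.17–0.61, and signal in neither means 0.61–1.00.
6. Compare the new bins with linkage positions or syntenic gene order, expecting broad agreement with some exceptions.

**If no other lines are available:** Release probes present in 1AL6 as "1AL, bin unresolved", and keep them as candidates for distal targets until 1AL3 or linkage mapping places them. Absence from 1AL6 supports a distal position, but the absent probes should not be grouped as a contiguous sub-bin.

**Limits:** The evidence is thin and comes from PCR markers. The error rate and the behaviour of other seed lots are not established, so use step 3 to judge your stock. Lines whose losses nest can be scored normally.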